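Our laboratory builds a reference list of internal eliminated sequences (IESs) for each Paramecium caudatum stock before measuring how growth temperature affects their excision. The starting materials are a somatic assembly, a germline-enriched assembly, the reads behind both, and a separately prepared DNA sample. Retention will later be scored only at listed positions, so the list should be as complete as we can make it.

The usual first move is to keep insertions that a single TA-bounded deletion converts to the somatic sequence. This finds most IESs. However, neighbours separated by very few retained bases align as one insertion. Deleting it between the outermost TAs also takes the spacer and a retained TA, so both neighbours are generally lost. Use these steps for precise excision only.

1. Realign each insertion and apply the single-deletion test at every equivalent gap placement, because repeats let gaps slide. Save all failures, since they may contain pairs.
2. Independently locate excess read-alignment ends on the somatic assembly. Do not demand TA, because finding it at nearly every site is your quality check.
3. Compare the lists. For read-only sites, fetch the rejected insertion or reassemble locally, because splitting requires germline sequence.
4. Test these sites and the remaining failures for two deletions. This is the step that recovers the lost neighbours. Find two close TAs at the somatic junction, then the same TAs and spacer within the germline segment. Try spacers from one base up to the shortest spacing the aligner reliably resolves.
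5. Record two IESs only if both are TA-bounded, both reach the minimum length in your confident set, and their joint removal restores the somatic sequence exactly. Their lengths, counting one TA each, must total the net insertion. Flag alternative solutions, since their boundaries are uncertain.
6. Require reads across the spacer and outer junctions, because AT-rich DNA often matches by accident. Amplify and sequence some discordant sites from the separate DNA sample, as splitting has not been benchmarked.
7. Estimate sensitivity against any previously cloned IESs, remembering that a small set may lack pairs. The first pass probably misses a few percent of IESs, but the share due to pairs is unknown.
8. Score nested elements separately. They leave no somatic junction of their own, so you need excision intermediates or a line retaining the outer element.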